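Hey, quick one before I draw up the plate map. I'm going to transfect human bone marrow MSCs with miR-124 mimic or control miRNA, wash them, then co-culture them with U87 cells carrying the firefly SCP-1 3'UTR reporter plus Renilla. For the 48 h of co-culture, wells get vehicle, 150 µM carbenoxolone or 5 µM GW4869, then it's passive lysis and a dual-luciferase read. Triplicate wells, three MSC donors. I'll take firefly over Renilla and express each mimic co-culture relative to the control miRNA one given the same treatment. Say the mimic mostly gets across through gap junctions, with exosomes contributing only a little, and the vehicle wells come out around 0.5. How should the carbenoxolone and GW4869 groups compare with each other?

If I picture this plate misleading me despite good-looking controls, my first suspect is the wash. Leftover transfection complexes could deliver mimic straight to the U87 cells, and control miRNA wouldn't reveal that. Both drugs would then appear weak. But carryover would have to supply much of the repression, which is unlikely after thorough washing, especially if the MSCs are replated, and your premise already assigns most transfer to junctions. Some U87 wells given the final wash would check it cheaply.

Next I wonder about 48 hours in 150 µM carbenoxolone. It can stress cells, and if it killed the MSCs, lost delivery would look like junction blockade. Your treatment-matched controls cancel general effects on the luciferases, but Renilla only reports on the U87 cells. Still, it would take substantial donor loss to imitate a strong rescue, and albumin in serum-containing medium binds much of the drug. I'd look at the MSCs before lysis, though I think incomplete blockade is likelier than wholesale death, and that would shrink the rescue without reversing the order.

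Finally, I ask whether repression is saturated, so that even a trickle of mimic could maintain it. A vehicle value of 0.5 doesn't exclude that, since some reporter cells may never touch an MSC. However, the minor exosomal route would have to repress nearly as well as both routes together, which seems unlikely with mimic delivered second-hand.

So I expect the carbenoxolone group to have the clearly higher normalised ratio, roughly 0.8 to 0.9, with GW4869 staying near vehicle at roughly 0.5 to 0.6. Carbenoxolone should fall short of 1 because exosomal transfer and some coupling remain, while the small GW4869 rescue may be lost in donor variation. I'd draw up the plate as planned.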